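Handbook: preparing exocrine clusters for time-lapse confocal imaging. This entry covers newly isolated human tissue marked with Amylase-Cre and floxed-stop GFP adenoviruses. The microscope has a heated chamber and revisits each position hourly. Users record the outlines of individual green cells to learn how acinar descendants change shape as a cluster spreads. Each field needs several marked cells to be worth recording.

Every green track begins with Cre made while a cell's amylase promoter was still working. Infecting in the heated chamber lets that promoter decline during delivery.

1. Combine clusters with both vectors, each at MOI 100, at 4°C. Low temperature maintains acinar identity yet allows transduction.
2. Leave them refrigerated overnight, because short exposures label inconsistently.
3. Wash, then transfer to 37°C, because Cre and GFP production require warmth.
4. Judge labelling about five days later, because even successfully transduced clusters leave the refrigerator dark.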